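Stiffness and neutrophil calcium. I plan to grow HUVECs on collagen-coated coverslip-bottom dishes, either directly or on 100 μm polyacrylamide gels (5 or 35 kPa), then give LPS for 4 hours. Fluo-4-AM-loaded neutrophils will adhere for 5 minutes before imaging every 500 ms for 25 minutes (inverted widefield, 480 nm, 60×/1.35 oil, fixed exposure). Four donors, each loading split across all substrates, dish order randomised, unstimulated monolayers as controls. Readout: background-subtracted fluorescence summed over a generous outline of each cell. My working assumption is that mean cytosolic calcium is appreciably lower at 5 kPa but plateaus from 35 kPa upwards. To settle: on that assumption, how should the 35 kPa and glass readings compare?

I'm starting from what oil-immersion calcium imaging was designed for: cells sitting almost directly on a coverslip. It relies on a clear, non-fluorescent support, little watery depth and a specimen within focusing range. Does a 100 μm gel preserve enough of that?

My first worry is that the gel dims the signal and mimics a stiffness effect. But polyacrylamide is mostly water and absorbs or scatters very little visible light over this distance. Its refractive index does differ from that of oil and glass, so I expect spherical aberration and lower peak brightness. That would matter with a confocal pinhole or a tight outline. In widefield, the blur mostly moves light into neighbouring pixels, and summing over a generous outline recovers it. To create an appreciable difference, a substantial share would have to land outside that outline, whereas I'd roughly expect a few percent to a tenth. Glass also offers little extra near-surface light collection, because the neutrophils sit on endothelium and the aperture barely exceeds water's refractive index.

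Can I reach the cells at all? Such objectives typically have about 150 μm of working distance beyond the coverslip. A 100 μm gel plus cells is tight but feasible, so I'd confirm focus on a fully swollen gel. A failure there would be obvious and would not masquerade as lower calcium.

On the stated assumption, then, I expect the 35 kPa and glass readings to be about equal, with both appreciably above 5 kPa. Splitting each loading across substrates keeps dye content comparable. Cells on the gel may look blurrier, but their summed fluorescence should be similar, with the outline including the halo and local background taken beyond it.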